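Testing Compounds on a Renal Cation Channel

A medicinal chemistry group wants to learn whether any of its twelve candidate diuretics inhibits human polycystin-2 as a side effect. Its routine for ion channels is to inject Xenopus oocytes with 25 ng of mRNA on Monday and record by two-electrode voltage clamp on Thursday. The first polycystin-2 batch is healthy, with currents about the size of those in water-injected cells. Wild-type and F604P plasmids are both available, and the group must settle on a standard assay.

The most important decision is the recording date. Wild-type polycystin-2 can produce measurable current by itself about a week after injection of 90 ng of mRNA. The same amount yields nothing detectable after three to five days, so raising the dose within a Monday-to-Thursday routine is unlikely to help.

The gain-of-function mutant F604P is a tempting shortcut, but its differences extend to regulation. Polycystin-1 with an immunoglobulin kappa signal peptide increases wild-type current about twofold and lessens outward rectification. On F604P, it cuts inward current and strengthens rectification. Drug responses therefore cannot be assumed to transfer either.

**Preparation.** Deliver 50 nL of wild-type mRNA at 1.8 µg/µL, allow for a week's losses, and reserve the rig for day 7. ND96 with antibiotic at 16–18 °C is customary, though not validated for this purpose. The schedule derives from a single laboratory using continuous shaking. Confirm it locally with 30, 60, 90 and 120 ng on days 5 and 7, choosing healthy cells with currents well above age-matched water controls. Limit any F604P comparison to 30 ng, since twice that can kill most oocytes.

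**Recording.** Bathe cells in buffered 100 mM NaCl. Add no calcium, because it reduces current in both directions. From −50 mV, deliver 400 ms pulses spanning −100 to +100 mV at 20 mV intervals, and read the final current.

**Validation.** Aging oocytes develop leak and endogenous currents that compounds may also block. An equal amount of D643K pore-mutant mRNA should suppress true polycystin-2 current without affecting background on its own. Switching to 100 mM KCl should enlarge inward current and straighten the curve.

**Analysis.** At one voltage, calculate fractional inhibition as 1 − (I_drug − B_drug)/(I_vehicle − B_vehicle), where B is the current in matching water controls. The result applies to overexpressed channels, and effects in cilia or endoplasmic reticulum require separate evidence.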